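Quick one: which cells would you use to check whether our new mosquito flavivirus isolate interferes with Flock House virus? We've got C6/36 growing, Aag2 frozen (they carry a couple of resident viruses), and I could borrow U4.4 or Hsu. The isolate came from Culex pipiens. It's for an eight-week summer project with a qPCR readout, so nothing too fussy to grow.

I'd borrow U4.4. They're easy to grow and have working RNAi. C6/36 lack functional Dicer-2, so an otherwise harmless flavivirus can damage them within three or four days. Sick cells may then support Flock House virus (FHV) poorly, which looks like interference.

As for the others:

- C6/36 are good for making your flavivirus stock, since many Culex flaviviruses replicate in them. They also support FHV, so they're a fallback if they stay healthy, though you could miss interference that depends on RNAi.
- Hsu comes from Culex quinquefasciatus, so it's better if host relevance matters or the isolate grows poorly in Aedes cells. Check that both viruses replicate in it first.
- Aag2 can stay frozen, as its resident viruses would complicate interpretation.

Spend the first two weeks validating the qPCRs and running a growth curve for each virus in U4.4. Damage varies between isolates, so compare flavivirus-only and mock wells by microscopy and MTT through day five. Test your cells and isolate stock for FHV and other likely passengers too, since insect cultures can carry nodaviruses silently.

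For the experiment, use 24-well plates at 28 °C and infect with the flavivirus at an MOI of about 1 to 5, or a fixed genome copy dose if you have no titre. Seed lightly enough to last five days. Add FHV three days later at an MOI of about 0.1, then harvest at 2, 24 and 48 hours, with the first sample giving your input baseline. Include each virus alone and a mock given uninfected conditioned medium, all in triplicate.

Measure FHV RNA1 against a host reference gene, report it beside viability, and measure the flavivirus to confirm that it established. Three independent runs should fit into weeks three to six. Make and aliquot both virus stocks before the student arrives if you can, as that's the step most likely to eat the summer.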